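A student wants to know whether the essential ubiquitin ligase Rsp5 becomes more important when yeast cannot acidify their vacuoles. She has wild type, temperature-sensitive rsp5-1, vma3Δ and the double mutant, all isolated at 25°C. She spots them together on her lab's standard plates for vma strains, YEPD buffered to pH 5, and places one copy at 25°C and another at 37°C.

**Question 1. Which strain should struggle most at 37°C?**

The double mutant should grow very poorly, while rsp5-1 alone should grow clearly. Predicting that both will fail overlooks the medium. YEPD buffered to pH 5 suppresses the temperature sensitivity of rsp5-1, and also that of the phosphatase allele glc7-12.

**Question 2. How should she decide whether the mutations interact?**

She should express each strain's growth relative to wild type on the same plate, then multiply the two single-mutant values. A double mutant well below that product indicates a negative interaction. Suppression makes this comparison possible, because a parent that could not grow would conceal any additional defect.

**Question 3. How can she tell suppression from a mistake?**

She should spot rsp5-1 and wild type on buffered and unbuffered YEPD at both temperatures. If the mutant grows at 37°C only with buffer, it is suppressed. If it grows on both media, she should check the strain and incubator. This control matters because the evidence covers just two alleles, and her background may differ.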